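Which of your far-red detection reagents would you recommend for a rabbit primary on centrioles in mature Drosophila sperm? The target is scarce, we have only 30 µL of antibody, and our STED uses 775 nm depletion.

I don't sell reagents, but my pick would be an anti-rabbit VHH nanobody conjugated to Abberior STAR 635P. Many goat and donkey IgG secondaries label the centriolar region of mature fly sperm on their own, which could swamp or mimic a scarce target. Nanobodies give less amplification but are less likely to bind there. A chicken IgY anti-rabbit is the alternative if you need more signal.

STAR 635P is bright, photostable and depletes efficiently at 775 nm. STAR RED is an equally reasonable choice if your facility stocks it. ATTO 647N also performs well, but its hydrophobicity can raise background, especially along the mitochondria-rich tail. Alexa Fluor 647 bleaches quickly under STED. I wouldn't conjugate the primary directly, because you would lose both material and signal.

To stretch your 30 µL, squash seminal vesicles onto poly-L-lysine-coated #1.5H coverslips and stain with 20 µL drops on Parafilm in a humid chamber. At 1:200, each uses just 0.1 µL of stock. Use whichever fixation already works for the antibody, or start with freeze-cracking and cold methanol. Block in 1% BSA with 0.1% Triton, and compare 1:100, 1:300 and 1:1000 overnight at 4°C. Follow with spun secondary at 1:200, or the supplier's dilution, for one to two hours, wash thoroughly, and mount in ProLong Diamond or Mowiol.

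Run a secondary-only control on mature sperm before spending any primary, because no conjugate is guaranteed clean and earlier stages can miss this background. Your rabbit IgG might stick too, so include matched nonimmune IgG and confirm a positive with a tagged protein or sperm lacking the target. Include some testis too, as younger cells can provide a positive control. A marker such as Poc1B-GFP lets you find and focus on centrioles without bleaching the far-red dye, though overlap with it doesn't prove specificity.

For imaging, excite near 640 nm with 20 nm pixels, gate from about 0.5 to 1 ns, and use line accumulation. Start at low depletion power and increase it only while the spot stays clear. If the signal is barely visible in confocal, improve fixation and permeabilization first, or try a biotinylated IgY or nanobody secondary with STAR 635P streptavidin after blocking endogenous biotin.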